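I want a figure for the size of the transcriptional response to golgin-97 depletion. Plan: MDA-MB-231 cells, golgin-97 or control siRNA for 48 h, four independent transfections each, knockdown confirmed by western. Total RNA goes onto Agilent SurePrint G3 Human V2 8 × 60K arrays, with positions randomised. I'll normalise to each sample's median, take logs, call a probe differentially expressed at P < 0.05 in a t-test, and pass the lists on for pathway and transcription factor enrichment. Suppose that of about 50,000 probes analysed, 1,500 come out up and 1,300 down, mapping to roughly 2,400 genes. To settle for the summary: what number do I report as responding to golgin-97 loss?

The P < 0.05 threshold is uncorrected. Across 50,000 probes, it would pass about 2,500 even if nothing changed, split roughly evenly between up and down. The observed total is 2,800, so chance could account for around 90% of the list.

The excess of 300 is not a count of true responders either. Probes are correlated, so the number of chance hits can swing by hundreds, and the excess doesn't identify which probes are real. Randomised positions and confirmed knockdown do nothing to correct this.

Reanalyse by removing probes near background, applying a moderated test such as limma, and controlling the Benjamini–Hochberg false discovery rate at 5%. Collapse the survivors to genes and report that count with effect sizes. It may be small or zero, although four replicates could miss modest real changes. Hold the current lists back from enrichment analysis.

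Do not report 2,400 genes. The summary should read: "2,800 probes reached nominal significance, against about 2,500 expected by chance; the size of the response is not yet established."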